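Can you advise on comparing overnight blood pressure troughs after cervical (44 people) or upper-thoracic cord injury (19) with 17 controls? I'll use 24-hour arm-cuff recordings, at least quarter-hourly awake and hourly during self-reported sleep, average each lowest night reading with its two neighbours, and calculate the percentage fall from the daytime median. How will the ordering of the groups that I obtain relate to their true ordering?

Let's start with what we calculate: the fall from a daytime median to a three-reading average centred on the night's minimum. Choosing a minimum favours chance lows, so everyone's dip looks a little deeper. That cancels only if the groups are equally variable overnight, and people with cord injuries may be more variable.

So we size it roughly. Among eight independent night readings, the lowest sits about 1.4 standard deviations below the mean. Its neighbours aren't selected for being low, so the three together sit only about a third of a standard deviation below. If overnight scatter were 8 mmHg in controls and 14 after cervical injury, the unequal bias would be about 2 mmHg, or two percentage points. Sustained lows would count for more, but those are part of the trough we want. Cervical injury commonly removes much of a normal 10 to 20% nocturnal fall, so this bias could trim the contrast but is unlikely to reverse it.

Next we check the daytime reference. Injured participants may have dysreflexic surges or postural lows, perhaps with extra readings, but a few extremes barely move the median of dozens. Persistently low seated pressure will reduce the percentage fall, but that is a real feature of their daily rhythm.

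We should therefore expect the obtained ordering to reflect the true one, most likely with the largest fall in controls, the smallest after cervical injury, and the upper-thoracic group between them, possibly close to controls. With 19 and 17 people, a gap of only a few points between those two won't establish their order. We should report the result as a percentage fall to the trough, since it will exceed a conventional whole-night dip and doesn't rank absolute night pressures.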